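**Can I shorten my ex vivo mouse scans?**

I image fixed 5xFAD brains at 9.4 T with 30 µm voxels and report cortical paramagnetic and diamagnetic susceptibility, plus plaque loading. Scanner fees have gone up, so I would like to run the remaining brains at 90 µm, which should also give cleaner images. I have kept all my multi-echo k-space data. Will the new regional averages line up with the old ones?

**Best answer**

Probably not. With DECOMPOSE-QSM, expect the larger voxels to raise mean paramagnetic susceptibility (PCS) and lower mean diamagnetic magnitude (|DCS|). People often assume that averages are preserved or that both components shrink through cancellation. Because they move in opposite directions, your later brains could seem to hold more iron and less amyloid without any biological difference. The likely reason is that small, mostly diamagnetic plaques get diluted and their fields are poorly sampled.

Compare brains only at a common resolution. You can measure the bias with what you already have:

1. Denoise the complex 30 µm data and discard noisy late echoes. About 3–15 ms is workable at your field strength.
2. Crop k-space to 45, 60 and 90 µm without changing the field of view.
3. For every version, rerun unwrapping, background removal, per-echo inversion and decomposition, holding kernel sizes constant in millimeters. This step matters most, because averaging finished maps misses reconstruction bias.
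4. Check that PCS plus signed DCS approximates the echo-averaged susceptibility map. A wrong split can still pass this check.
5. In the same cortical regions, with vessels and artifacts masked out, plot net susceptibility, PCS, |DCS| and |DCS|/(|DCS|+PCS) against voxel size. Read your shifts from these curves.
6. Detect plaques on DCS, which tends to follow manual labels better than net susceptibility. Divide plaque volume by region volume to get loading. Report plaque means apart from regional means, since coarse scans favor big plaques.
7. Verify detections against manual labels and amyloid and ferritin stains. Neither component is chemically specific, and even 30 µm misses small plaques and merges neighbors.

At 90 µm, be prepared to lose over half the apparent loading and nearly all individual detections, despite the cleaner images. The evidence behind these expectations is thin, so trust your own curves. If you do switch, use the 90 µm reconstructions of your older brains for all comparisons.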